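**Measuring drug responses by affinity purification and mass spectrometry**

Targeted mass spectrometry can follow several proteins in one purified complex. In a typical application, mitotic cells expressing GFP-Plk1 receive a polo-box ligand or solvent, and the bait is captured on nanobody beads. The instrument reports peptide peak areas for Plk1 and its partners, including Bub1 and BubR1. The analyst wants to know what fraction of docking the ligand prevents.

The choice of partner matters more than instrumental precision. Bub1 and BubR1 dock at sites phosphorylated by Cdk1, whose activity probably falls when Plk1 is inhibited. Their recovery can therefore drop by a third to more than half without displacement, despite nocodazole and okadaic acid.

Use self-primed PBIP1/CENP-U as the reporter. Digestion erases its mobility shift, so first resolve the eluate on a gel and excise the slow, phosphorylated species. Divide its background-corrected signal by the bait signal to obtain R. Apparent inhibition equals 1 − R(ligand)/R(solvent).

In parallel, purify a Plk1 mutant shown in vitro to retain phosphopeptide binding while resisting the ligand. Partners depleted from this bait reveal indirect or off-target effects, and PBIP1 should hold steady. Because the mutant may sustain its own priming, also immunoblot wild-type lysates for both PBIP1 forms, reducing exposure if the upper one declines.

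Support for this approach is limited, and findings vary between laboratories. Test it locally by comparing BubR1 and PBIP1 recovery on the mutant.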